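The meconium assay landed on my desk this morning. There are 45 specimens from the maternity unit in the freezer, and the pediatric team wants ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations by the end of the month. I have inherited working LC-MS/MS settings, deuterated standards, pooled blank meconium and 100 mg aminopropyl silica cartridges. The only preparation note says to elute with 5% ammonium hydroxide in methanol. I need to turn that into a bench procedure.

I can see the logic of that note, since base neutralizes the amine and releases both anions. But I also have to ask where the meconium goes. With ammonia in methanol, its interferences follow the analytes, and clean standards would never warn me. With 5% formic acid in methanol, they follow EtG.

My most important change is to put the ammonia in acetonitrile. EtS then leaves while EtG and the impurities stay, plausibly held by hydrophilic interactions. After that, 1% acid can remove the impurities before 3% acid releases EtG. I cannot assume the wash behaves that way without the ammonia step, so I will preserve the order and volumes.

1. I will mix the solutions by volume on the day, since ammonia and formic acid evaporate.
2. I will homogenize 200 mg of specimen with deuterated standards in 0.5 mL methanol, add a full 1 mL acetonitrile to protect recovery, and centrifuge.
3. I will condition with 1 mL methanol and 1 mL of 1% aqueous formic acid, then load the supernatant.
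4. I will discard a 1 mL methanol wash and apply vacuum for 3 minutes.
5. I will collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
6. I will send 1 mL of 1% formic acid in methanol and then 1 mL methanol to waste, and dry for another 3 minutes.
7. I will collect EtG in a second vial with 1 mL of 3% formic acid in methanol.
8. I will evaporate the vials separately under nitrogen at 50 °C to avoid suppression from ammonium formate, then combine the residues in 100 µL of 0.1% aqueous formic acid.

The gain in cleanliness has not been quantified, and my cartridges may differ, so I will start by assaying every fraction from the spiked pool. Any EtG in the acid wash means I should lower its strength or volume. I will also calculate the matrix effect, 100 × (B/A − 1), with B from blank extract spiked after cleanup and A from solvent. Effects beyond ±20% can persist, so my calibrators will be made in meconium.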